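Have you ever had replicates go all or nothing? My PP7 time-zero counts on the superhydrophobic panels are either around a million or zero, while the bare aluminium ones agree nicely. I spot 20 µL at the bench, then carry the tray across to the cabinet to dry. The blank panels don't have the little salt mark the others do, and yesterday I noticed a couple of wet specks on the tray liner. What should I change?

Your drops are almost certainly rolling off while you carry the tray. The missing salt marks and wet liner both fit, as drops cling to aluminium but leave superhydrophobic surfaces at the slightest tilt.

- Spot the panels where they will dry, on a level surface away from the cabinet grilles, and leave them until dry.
- Dispense slowly by reverse pipetting, so no air puff launches the drop.
- If drops still wander, use 5 µL at four times the concentration or confine them with an O-ring, treating the aluminium identically.

Rehearse with dyed buffer, and give each panel its own dish so escapes are obvious. Record the zeros as failed inoculations, disinfect the tray, and repeat the affected runs, since lost drops at later time points would look like complete kill.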